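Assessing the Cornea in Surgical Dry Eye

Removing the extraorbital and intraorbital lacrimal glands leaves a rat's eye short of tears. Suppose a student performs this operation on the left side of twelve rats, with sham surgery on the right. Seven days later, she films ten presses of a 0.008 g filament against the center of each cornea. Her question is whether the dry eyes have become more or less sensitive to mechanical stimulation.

The usual practice credits any blink near a touch, which mixes two responses that can move in opposite directions. At seven days, dry eyes may blink less than sham eyes during pressure but so often on release that they appear hypersensitive.

The student should instead score sensitivity as 100 times the fraction of presses in which closure starts before the tip leaves the cornea. Presses with a blink only immediately afterward earn a separate release-only percentage. The reversal rests on limited evidence, so she should compare both percentages, and their sum, with sham.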